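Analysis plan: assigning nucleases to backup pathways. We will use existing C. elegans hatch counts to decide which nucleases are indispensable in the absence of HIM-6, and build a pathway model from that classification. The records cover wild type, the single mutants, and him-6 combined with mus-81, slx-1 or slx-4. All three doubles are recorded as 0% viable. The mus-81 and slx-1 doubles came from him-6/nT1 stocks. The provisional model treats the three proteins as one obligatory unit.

Before modeling, we will replace the assumption that these zeros are equivalent with a test. Parental balancers can affect apparent viability in homozygotes that no longer carry them. The mus-81 and slx-1 doubles are roughly 15–20% viable when derived through hT2, whereas slx-4; him-6 is consistently inviable. Accepting all three zeros could hide a distinction central to the model.

We will build mus-81/hT2; him-6 and slx-1/hT2; him-6 from mutations outcrossed at least four times, and freeze them early. Hatching will be scored from first-generation non-green hermaphrodites and compared with the product of the single-mutant viabilities. A nonzero value clearly below that product will be classed as a synthetic reduction. Complete lethality will require a zero through a second balancer or unbalanced heterozygotes, including for slx-4.

Because the balancer evidence is limited and background effects remain possible, we will also attempt balancer-free propagation, genotype survivors and test second alleles. Conflicting routes will both be reported, and the model will use the estimate these checks support.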